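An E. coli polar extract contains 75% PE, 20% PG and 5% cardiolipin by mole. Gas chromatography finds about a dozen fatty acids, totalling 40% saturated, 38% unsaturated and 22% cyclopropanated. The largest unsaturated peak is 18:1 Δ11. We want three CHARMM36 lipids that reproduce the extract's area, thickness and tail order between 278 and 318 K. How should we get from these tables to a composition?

Chromatography counts chains after they have been cut from their lipids. It therefore fixes the overall proportions of straight and kinked chains while leaving their pairing open. Giving every lipid its typical sn-1 palmitoyl would impose 50% saturation on a 40% extract. Straight chains pack readily, so that excess encourages gel in the cold.

The first requirement is thus to conserve all three class totals, minor peaks included, together with the headgroups. If lipid i has mole fraction xᵢ and Nᵢ chains, nᵢ of them in a given class, that class's fraction is Σxᵢnᵢ/ΣxᵢNᵢ. Reaching 40% here calls for a lipid without any saturated chain.

Next, each total pools chains of different lengths and kink positions, such as short 16:1 Δ9. That variety itself hinders packing. Collapsing the unsaturated class into native 18:1 Δ11 can therefore leave the bilayer too ordered even at correct saturation. The remaining chain must supply extra disorder, which a kink nearer mid-chain does. Choose non-native oleoyl, 18:1 Δ9, and for the same reason use cy17:0 cis-9,10 for rings.

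Now take 75% POPE, 20% PG with two cy17:0 chains, and 5% cardiolipin with two palmitoyls, one oleoyl and one cy17:0. There are 1.50 + 0.40 + 0.20 = 2.10 chains per lipid. Saturated chains contribute 0.85, unsaturated 0.80 and cyclopropanated 0.45, giving 40.5%, 38.1% and 21.4%.

This argument gives the direction of the compensation without guaranteeing its size, and findings vary among laboratories. Simulate the full composition too, at several temperatures, with microsecond replicates at 278 K. Compare values and slopes of area, thickness and trans dihedral fraction. Cold-end curvature indicates ordering, and a trans fraction near 65% suggests partial gel. An excess thickness of up to about 0.02 nm may remain in the cold.

Because only structure was matched, prefer the full composition for permeability, compressibility or sorting around proteins. Revalidate with other force fields; in Martini 3, expect the substitution to overshoot the area.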